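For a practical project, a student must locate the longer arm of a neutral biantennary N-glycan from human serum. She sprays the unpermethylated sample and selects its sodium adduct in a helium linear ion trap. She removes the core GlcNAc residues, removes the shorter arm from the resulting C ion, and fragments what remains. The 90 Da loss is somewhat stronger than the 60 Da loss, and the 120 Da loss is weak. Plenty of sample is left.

The shorter arm came off last, and that detail determines which reference pattern applies.

**Question 1. Does her spectrum establish a longer 3-arm?**

It does not. Cross-ring cleavage mainly affects the reducing sugar, here the branching mannose, and the pattern depends on how that ion arose. A 1→6 linkage gives losses of 60, 90 and 120 Da at 5 : 3.5±1 : 1±0.5 if the core left last or the residue was never branched. It gives 4 : 6±1 : 1±0.5 if the 3-arm left last. A 1→3 assignment requires a 90 Da loss at least five times each of the other two. Her small lead therefore points toward a longer 6-arm.

**Question 2. Should she subtract the ordinary 1→6 pattern to look for a second isomer?**

She should not, because the subtraction itself creates one. Scaling 5:3.5:1 to match the first peak of 4:6:1 gives 4:2.8:0.8. That leaves 3.2 of the 11 total units at the 90 Da loss, so a pure compound seems to owe about 30% of its cross-ring signal to 1→3. She should suspect a mixture when that loss exceeds the range for her own route without achieving fivefold dominance.

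**Question 3. How should she confirm and report the assignment?**

She should reselect the intact sodium adduct, remove the shorter arm, and only then remove the core. She should fragment this C ion at 30–40% normalized collision energy and measure the same three losses. For a longer 6-arm, the 90-to-60 ratio should fall from about 1.5 to about 0.7.

Her report should give the cleavage order beside each spectrum and note that the tolerances could hide a minor isomer. Because evidence for the route effect is sparse, she should also run a known glycan both ways. She cannot assume the ratios apply to protonated, negative or permethylated ions.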